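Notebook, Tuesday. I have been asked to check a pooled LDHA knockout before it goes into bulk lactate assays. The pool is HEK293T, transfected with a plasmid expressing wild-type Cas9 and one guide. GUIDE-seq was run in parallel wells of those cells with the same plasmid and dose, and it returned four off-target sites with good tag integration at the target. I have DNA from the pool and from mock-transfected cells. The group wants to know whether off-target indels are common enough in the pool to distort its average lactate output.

My first thought is to sequence the four hits. Is there a reason that list would mislead me?

There would be if I were carrying it from a plasmid-transfected line into primary cells edited with ribonucleoprotein. Sites can change rank across that gap, so that the cell-line hits all come back clean while sites found only by a homology search are edited. A specificity claim then needs both sets sequenced in the primary cells.

Here, though, discovery used parallel wells with the same cells, plasmid and dose. The list describes the very system we will assay. Tag capture may still have missed rare breaks, but edits in a fraction of a percent of alleles are unlikely to move a bulk lactate reading. I will go ahead with the four hits.

1. I will design short amplicons for LDHA and each hit, checking that every primer pair maps uniquely.
2. I will amplify the pool and mock DNA side by side and aim for about ten thousand reads per amplicon, which is ample for editing at the percent level.
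3. I will count reads with indels at the expected cut, divide by all aligned reads spanning it, and compare each fraction with the mock value at that site.
4. For any site edited at several percent or more, I will check whether it lies in a coding or regulatory region that could plausibly affect metabolism or growth.
5. If one does, I will recommend remaking the pool with another guide. Otherwise, provided LDHA editing is high, the assays can start.

My summary will say that the sites came from GUIDE-seq under matching conditions, and it will list their indel frequencies and the detection limit. I will note that short amplicons do not show large deletions or rearrangements. Today I only need to order five primer pairs.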